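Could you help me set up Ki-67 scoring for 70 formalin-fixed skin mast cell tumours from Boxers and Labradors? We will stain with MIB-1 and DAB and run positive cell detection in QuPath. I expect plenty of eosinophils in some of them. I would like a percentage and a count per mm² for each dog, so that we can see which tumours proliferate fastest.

Find out which cells QuPath is counting before you rank anything. Granulocytes can stain weakly and some reactive stromal cells label too, so both your measures may come out too high.

Draw tumour outlines that avoid ulcers, adnexa, larger vessels and lymphoid follicles. Record inflammatory cells as under 1%, 1–10% or over 10% of tumour cells. Flag the top class, and tumours rich in reactive stroma, as unreliable unless a marker limits counting to mast cells. Summarise with and without the top class and keep both versions, since those tumours may really grow faster.

Before the full run, have the software sort positives into weak, moderate and strong. Then identify about 100 of them by eye on a few eosinophil-rich slides. If almost all are tumour cells, proceed as planned, expecting unstained leukocytes to dilute the percentage. If other cells are frequent but seldom strong, first try adding strong nuclei per mm² to your two measures. If they are frequent among strong nuclei too, or you cannot tell what they are, try double labelling for KIT and Ki-67.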